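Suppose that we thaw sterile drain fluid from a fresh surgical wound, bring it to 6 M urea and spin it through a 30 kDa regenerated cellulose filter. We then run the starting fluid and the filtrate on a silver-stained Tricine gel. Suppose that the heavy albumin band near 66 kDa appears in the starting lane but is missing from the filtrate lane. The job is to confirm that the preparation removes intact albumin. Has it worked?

The answer follows from what a molecule must do to appear in the filtrate lane.

1. It must be in solution. Mixing 100 µL of fluid with 300 µL of 8 M urea gives 8 × 300/400 = 6 M urea, a denaturing concentration. Let e be the fraction of the molecule that is then free in solution.
2. It must cross the membrane. Let p be the fraction of that free material that passes.
3. It must be plentiful enough to stain. For a starting amount A, the filtrate holds A × e × p, and a band appears only if the portion loaded exceeds the detection limit.

A missing band can therefore reflect a small A, a small e or a small p.

For peptides well below the cutoff, size is little obstacle, and the extraction buffer matters. Acute wound fluid filtered in urea alone gives fewer bands and fewer LC-MS/MS identifications than it does with 0.05% RapiGest or 0.1% trifluoroacetic acid added. The additives may raise e, although that explanation is unproven. Anyone about to call a fluid poor in peptides because of a sparse urea-only lane should first re-extract it with RapiGest.

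Now apply the same expression to intact albumin. The starting lane shows that A is large. At about 66 kDa, however, albumin is more than twice the nominal cutoff, so p is close to zero by design. Even with perfect extraction, when e equals 1, the product A × e × p remains close to zero. The missing band is the expected result whatever the value of e, and it is no evidence of poor extraction.

Since the question concerns only the removal of a 66 kDa protein, the ordinary reading is correct. Record that intact albumin is undetectable in the filtrate, and accept the preparation without re-extracting it.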